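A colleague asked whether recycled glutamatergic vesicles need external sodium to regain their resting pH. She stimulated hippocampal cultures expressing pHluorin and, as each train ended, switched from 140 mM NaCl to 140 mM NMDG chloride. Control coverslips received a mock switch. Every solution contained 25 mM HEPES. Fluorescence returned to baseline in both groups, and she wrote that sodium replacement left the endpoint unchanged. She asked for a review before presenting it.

Check first which anion the vesicles took up. Here it was chloride, at the same concentration in both groups, so her comparison at matched HEPES is appropriate.

Trapped buffer becomes a concern when chloride is replaced. Gluconate in 25 mM HEPES can then leave a plateau that vanishes with weaker buffering or methanesulfonate, although acidification stays slow. Exchanging only the cation does not create that condition, and no extra buffer series is called for. She should present the normalised endpoints with confidence intervals across coverslips and keep her conclusion.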